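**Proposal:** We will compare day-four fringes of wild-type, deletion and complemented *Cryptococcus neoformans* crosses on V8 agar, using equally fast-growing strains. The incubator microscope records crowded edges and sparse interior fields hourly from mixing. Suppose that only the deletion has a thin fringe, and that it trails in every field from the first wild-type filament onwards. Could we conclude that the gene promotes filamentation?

**Review:** A weak final result sometimes conceals a vigorous start that has died away. Vaccinated monkeys, for example, can test virus-free months after what was probably a short-lived infection. In these crosses, a repressor mutant can filament by eight hours and still finish with little fringe, masquerading as a mutant that lacks an activator. Labs report this inconsistently, so it is something to check against onset and sparse interiors.

Such a reversal needs an early lead that goes unseen. Your hourly record leaves no room for one, since the deletion would start later and remain behind, in the interior too. The fringe would therefore mean what it appears to mean. Proceed as planned, and on that outcome report that the gene promotes filamentation under these conditions.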